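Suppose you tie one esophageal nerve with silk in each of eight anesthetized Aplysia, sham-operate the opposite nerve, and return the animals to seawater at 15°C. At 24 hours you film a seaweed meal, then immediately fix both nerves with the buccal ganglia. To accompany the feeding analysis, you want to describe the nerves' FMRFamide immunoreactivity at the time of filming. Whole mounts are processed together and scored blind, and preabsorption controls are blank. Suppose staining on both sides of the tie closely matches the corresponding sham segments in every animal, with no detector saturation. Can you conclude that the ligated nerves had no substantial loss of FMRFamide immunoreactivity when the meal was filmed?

The claim concerns how much immunoreactivity the nerves held during the meal. Peptide made in cell bodies travels along axons in vesicles, and a tie should interrupt that traffic, typically causing accumulation on the supply side and eventual depletion beyond it. The absence of any accumulation could mean that the ties were incomplete, or that much of the stained material was stationary. Persistence beyond the tie is also plausible, since isolated molluscan axons can survive well past 24 hours at 15°C. These alternatives matter for a claim about transport or conduction, but under each of them the immunoreactive material is still present.

Between filming and fixation, peptide could be released, degraded or replenished. To conceal a substantial deficit, however, the ligated nerves would have to refill, or the sham nerves selectively empty to the same level, in all eight animals. Immediate fixation leaves little opportunity for either, especially at the pace of axonal transport in a cold animal.

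During processing, peptide can wash out and antibody can penetrate the sheath unevenly, but corresponding segments were handled together, and there is no evident reason for a loss to be confined to fibers that the antibody missed. Blank preabsorption controls argue against nonspecific background filling in a deficit. Related RFamide peptides may contribute to the signal, which the word immunoreactivity already allows for. At readout, the unsaturated detector excludes clipping of unequal signals to the same value, and blind scoring guards against an expected match. Finally, anesthesia or feeding could affect both nerves alike, but the sham is the appropriate reference for loss due to the tie.

A close match in every animal thus leaves little risk that a large loss was missed. Yes, it is reasonable to conclude that, relative to the sham nerves, the ligated nerves had no substantial loss of FMRFamide immunoreactivity when the meal was filmed.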